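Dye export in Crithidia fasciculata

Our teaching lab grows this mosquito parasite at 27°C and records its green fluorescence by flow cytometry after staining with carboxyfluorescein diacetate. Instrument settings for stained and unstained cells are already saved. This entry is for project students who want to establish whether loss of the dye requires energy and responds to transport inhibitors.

The usual approach is to do everything at the culture temperature, which can make a working pump look absent. In the related Trypanosoma cruzi, inhibition is often several times more visible at 37°C, probably because uninhibited cells clear dye sooner. That may not transfer to Crithidia, so begin with this pilot.

1. Assign every treatment and control to both 37°C and 27°C. This matters most, since the warm arm may reveal transport while the cool arm describes it at insect temperature.
2. Titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571 in RPMI. These are T. cruzi doses. Much less can miss inhibition, and more can be toxic.
3. Check viability for each treatment at 37°C, because Crithidia may tolerate warming poorly and damaged cells give misleading fluorescence.
4. Deplete energy in separate tubes with 40 mM azide or 1 mM iodoacetic acid for 60 minutes. Keep these and their controls in glucose-free PBS throughout so that they cannot refuel.
5. Load one million cells with 5 µM dye for 30 minutes at their assigned temperature, with inhibitor or vehicle. Ice an aliquot to expose differences in loading.
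6. Spin at 1,000 × g for 10 minutes. Resuspend in prewarmed, dye-free medium with the same inhibitor to maintain the block, and incubate for 30 minutes at the same temperature.
7. Spin again and hold in cold PBS on ice, which slows export until acquisition.
8. Gate at each matched control's 95th percentile and subtract its positive percentage, since baselines change with temperature. From medians, calculate the inhibition index (treated/control) and efflux index (after loading/after efflux).
9. Compare media with and without glucose, which should raise the efflux index if export needs energy.

Choose the temperature that best separates healthy treated cells from controls. A response supports ABCC-like activity without identifying a protein.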